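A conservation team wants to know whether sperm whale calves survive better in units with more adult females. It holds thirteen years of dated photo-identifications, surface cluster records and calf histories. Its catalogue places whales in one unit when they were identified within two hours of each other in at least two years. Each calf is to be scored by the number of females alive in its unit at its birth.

The predictor should count the females a calf actually lived with. Suppose two units contain m and n females. Meetings in any two years join them throughout the catalogue, so a calf born among m females is credited with m+n, even before the units met. That error can distort the survival relationship.

Recovering the right count requires yearly rates of association. For each well-observed year, compute 2x/(a+b), where x is a pair's days in the same cluster and a and b are their respective days identified. Separate sets form blocks in this matrix, so apply eigenvector-based modularity, taking values above roughly 0.3 as suggesting subdivision.

Then tally each year's days together and apart. A lasting rise to near-constant company indicates a merger. Retain both original units, record the timing, and use m beforehand and m+n afterwards. Mere fluctuation indicates one unit with labelled modules.

No tested threshold distinguishes these histories, so fit survival with both pooled and split counts. Flag births in poorly observed years, when separation could go unseen.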